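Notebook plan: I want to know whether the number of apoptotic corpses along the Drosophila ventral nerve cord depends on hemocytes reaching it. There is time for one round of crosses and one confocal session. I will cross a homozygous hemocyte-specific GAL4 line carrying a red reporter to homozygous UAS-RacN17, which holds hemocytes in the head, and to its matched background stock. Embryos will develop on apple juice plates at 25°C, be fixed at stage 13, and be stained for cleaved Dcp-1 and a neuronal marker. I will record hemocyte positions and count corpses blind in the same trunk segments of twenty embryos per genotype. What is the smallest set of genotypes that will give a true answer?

A driver-only comparison works when the effector is silent without GAL4, the backgrounds match and every scored embryo has the intended genotype. We have homozygous parents and a matched stock, so with ordinary autosomal insertions each cross gives uniform progeny with equal doses of driver and reporter. There are no balancers to sort.

We might be tempted to add UAS-RacN17 alone, in case leaky expression or the insertion kills neurons. But we have one undriven copy over a normal chromosome, and little reason to expect it to change cell death appreciably. The neuronal marker would also reveal a grossly disturbed cord. That third genotype would take confocal time to address a remote possibility.

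Rac is needed for engulfment as well as migration, which would matter if we were asking how hemocytes behave beside a corpse. Here they are held in the head, so their ability to engulf hardly affects trunk counts, and recording their positions tells us whether the block worked. Nor do we need a second way of removing them to answer this limited question.

Timing deserves a look too. By stage 13 at 25°C, cell death is under way and control hemocytes have spread along the ventral midline. Their contact has been brief, so the difference may be modest, but waiting would bring in more glial clearance and failed cord condensation. Engulfed corpses can retain cleaved Dcp-1, although the red reporter already lets us see which lie inside hemocytes. Blind counts in matched segments then measure corpse number, without our needing to claim whether death or clearance changed.

Two genotypes are enough: the GAL4 reporter line crossed to UAS-RacN17, and the same line crossed to the matched background. We can go ahead as planned with twenty embryos each, reasonably confident that the comparison will give a true answer for stage 13.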